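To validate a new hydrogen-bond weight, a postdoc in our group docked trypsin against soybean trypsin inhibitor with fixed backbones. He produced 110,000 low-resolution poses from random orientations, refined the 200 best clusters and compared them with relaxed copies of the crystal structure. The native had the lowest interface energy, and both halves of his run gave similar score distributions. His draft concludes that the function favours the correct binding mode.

Comparing relaxed natives with random-start decoys is biased towards passing. The native is placed in its funnel, while rivals must be hit by luck to within about 3–4 Å. Both halves can miss the same deeper basin, and refining clusters only explores places already reached.

He should generate competitors by low-resolution, rigid-body replica exchange, in which hot replicas escape and cold ones settle. Choose three temperatures spanning mostly bound to mostly unbound, with about 25% swap acceptance, and restrain the partners from drifting away. Run four independent simulations of five million steps, swapping and saving every 1,000. Cap the contact reward at −10 in two.

Drop the hottest level and interchain scores above +10. Refine everything remaining, since coarse ranking is unreliable, and compare it with 1,000 identically refined native placements of the same monomers.

A provisional pass requires repeated binding and unbinding, agreement between simulations and a clearly lowest native basin. A clearly deeper rival means failure. Anything else, including his present result, is inconclusive.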